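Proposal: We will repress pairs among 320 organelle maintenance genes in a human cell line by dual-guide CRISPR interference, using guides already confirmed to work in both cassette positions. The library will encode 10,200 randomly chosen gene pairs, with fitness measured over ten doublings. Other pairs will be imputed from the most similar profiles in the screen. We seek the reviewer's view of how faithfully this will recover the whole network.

Review: Uneven knockdown is the customary objection, but the guides have been validated in both positions.

My concern is the search for similar items among records that barely intersect. An observation helps to compare two items only if it exists for each, so sparse random sampling is penalised twice. Similarities resting on a handful of coincidences are noisy, and predictions built on them probably suffer accordingly.

This library samples a fifth of the 51,040 pairs. Each gene will have about 64 measured partners, but any two will share only about 13. I suspect that the imputed network will understate real modules, inviting the conclusion that these organelles are more independent than they are.

The applicants should consider pairing a random reference panel with every gene. In yeast, this can impute better than scattering when half or more of the map is unmeasured. Results from other laboratories are mixed, and neither the gain nor its size can be assumed in human cells. Before synthesis, they should repeatedly reduce a dense human interaction map to 20% coverage under each design and compare recovery of the hidden scores. That should provide the forecast they want. If the panel prevails, they should encode 32 random genes against all others, including one another, for 9,712 pairs, and reserve 488 random pairs outside the panel exclusively for validation.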